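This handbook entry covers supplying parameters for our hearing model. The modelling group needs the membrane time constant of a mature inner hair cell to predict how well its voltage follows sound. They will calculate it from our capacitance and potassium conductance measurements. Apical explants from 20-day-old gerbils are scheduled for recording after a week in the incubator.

1. Avoid ordinary medium. Cells remain recordable for eight days, but fast BK current vanishes around day 5 and immature I_K1 returns (about 100 pA by day 8), making the modelled response too slow.
2. Add roughly 2.2 mM HEDTA and confirm about 40 µM free calcium. This boosts resting transducer current, helping maintain BK.
3. Check BK at −25 mV, 0.7–1 ms after stepping from −84 mV, against fresh cells, because evidence for preservation is limited.
4. Calculate capacitance divided by conductance, using fresh-cell values if the groups disagree.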